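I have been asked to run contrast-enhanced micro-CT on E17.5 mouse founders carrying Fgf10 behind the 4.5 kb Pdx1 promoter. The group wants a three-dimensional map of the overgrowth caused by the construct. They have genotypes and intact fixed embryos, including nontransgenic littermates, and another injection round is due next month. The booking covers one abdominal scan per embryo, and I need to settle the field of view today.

An abdominal scan assumes that the promoter's published territory holds with this cargo. But lung is also foregut-derived, responds to FGF10, and has faint PDX1 around E12.5. FGF10 appears to preserve those early cells, so a passing trace of promoter activity can become a lasting source. I should expect malformed lungs in about half the founders, and cropping at the diaphragm would hide them all.

I will include the thorax for every founder and the nontransgenic littermates. Then I will segment all five lobes separately, looking for enlargement and, where resolution allows, widely spaced terminal branches. Sometimes just one lobe changes, which total lung volume could obscure.

Shape cannot tell me where a secreted protein was made. From next month's embryos I will request material from each lobe for transgene-specific RT-PCR and for in situ hybridization at several depths, since the producing clusters may be small.

Recurrence across independent founders would point to the construct. The preservation mechanism is only inferred, so I will also ask for FGF10 and PDX1 co-staining to see whether PDX1 has lingered.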